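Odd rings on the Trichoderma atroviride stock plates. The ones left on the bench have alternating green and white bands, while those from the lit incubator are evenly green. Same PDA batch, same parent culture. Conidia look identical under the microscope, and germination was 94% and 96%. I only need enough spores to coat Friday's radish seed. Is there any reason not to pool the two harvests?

Go ahead and pool them. The rings are a normal response to the day and night cycle on the bench. Light triggers conidiation in T. atroviride, so the advancing colony lays down green and white bands, while steady light gives an even lawn. With the same parent, matching conidia and germination of 94% and 96%, the two harvests are equivalent for seed coating.

The banded plates may yield fewer spores, so count after pooling. Flood each plate with about 10 ml of sterile water containing 0.01 to 0.05% Tween 80, rub gently with a spreader, and filter through sterile gauze or Miracloth. Vortex well before loading the hemocytometer, since the conidia clump.

Unless your protocol specifies a dose, 10 to 100 million conidia per ml is a usual range, with about 1% methylcellulose or carboxymethylcellulose as a sticker. Use just enough to wet the seed evenly, then dry it in a thin layer at room temperature. Give any control seed the same carrier without spores.

Harvest on Friday if you can, because conidia keep better on the plate than in water, though a night in the fridge is fine.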